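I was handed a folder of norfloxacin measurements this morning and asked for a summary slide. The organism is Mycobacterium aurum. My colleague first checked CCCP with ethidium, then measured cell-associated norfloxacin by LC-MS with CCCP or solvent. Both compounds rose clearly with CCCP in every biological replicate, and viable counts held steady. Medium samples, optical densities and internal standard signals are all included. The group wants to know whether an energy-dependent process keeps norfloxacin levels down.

Most people would start by comparing drug accumulation with and without CCCP and reading an increase as support for efflux. Is there any reason for me to do otherwise?

That shortcut misleads when ethidium responds, the drug stays flat, and someone uses the null to dismiss efflux or proton-driven pumps. I would then need knockdowns, live and fixed cells, and complementation. In this folder, however, norfloxacin itself went up. CCCP evidently had an effect on the relevant compound at the density and incubation time actually used, so there is no null to explain.

I will do the ordinary analysis. After normalizing signals to the internal standard, I will divide each pellet signal by the product of initial medium signal and optical density. Then I will plot the CCCP-to-solvent ratio for each biological replicate, with a confidence interval for the overall effect and viable counts alongside.

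My slide will say that CCCP raises norfloxacin accumulation, consistent with energy-dependent efflux. That answers the group's question, and naming the transporter would be a separate project.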